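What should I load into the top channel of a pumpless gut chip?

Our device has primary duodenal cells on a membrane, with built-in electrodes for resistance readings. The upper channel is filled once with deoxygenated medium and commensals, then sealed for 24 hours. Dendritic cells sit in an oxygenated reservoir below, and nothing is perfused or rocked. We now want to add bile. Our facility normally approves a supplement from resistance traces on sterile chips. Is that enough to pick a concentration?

No, pick it on inoculated chips. Your sealed channel is a static, hypoxic lumen, where fasting bile alone can kill cells and commensals alone can overrun them, although the two together can spare the barrier. The facility's rule could therefore veto a usable concentration.

Load complete devices with 0, 2, 4 or 8 mM bile salts plus a quarter as much phosphatidylcholine, and pair each with a sterile counterpart. Include sterile aerated chips at 0 and 4 mM. Back up resistance with live/dead staining and Lucifer Yellow permeability, and measure reservoir cytokines and viable abundance of each strain.

Your benchmark is a hypoxic chip without bile or bacteria. Among doses whose inoculated chips match it within replicate variation, choose the closest to 4 mM, however bad the chips with just one addition look. Don't dilute further without testing, since overgrowth may return.

This behaviour is not established across devices, so verify it with each donor and community, and retest if you ever add a pump.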